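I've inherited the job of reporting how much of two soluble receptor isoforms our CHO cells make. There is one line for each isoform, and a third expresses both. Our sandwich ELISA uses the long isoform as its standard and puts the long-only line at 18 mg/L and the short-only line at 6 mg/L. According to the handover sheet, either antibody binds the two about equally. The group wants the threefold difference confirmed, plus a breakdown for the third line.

Repeating the plate would repeat any calibration bias. Equal binding to free isoforms doesn't establish equal detection after capture, which might change a distant epitope. That mechanism is unproven, and I can't predict the error's size or direction, so I'll measure it.

My priority is matched standards. I'll purify each isoform from our CHO process, quantify it by A280, and dilute both in spent blank medium on one plate. After fitting four-parameter logistic curves and checking parallelism, I'll calculate r = concentration read against the long standard / known concentration. Each isoform gets its own curve unless r is within our tolerance of one. Old values become reading / r only if r holds across dilutions. I'll also check spike recovery at five levels over several days.

The mixed line needs an antibody that distinguishes them. Lacking a target-specific one, I could capture both, mask the unwanted isoform, wash, and detect. The blocker must stay on that isoform, leave the target quickly, and compete with the detector. I'd screen the full sequence by biolayer interferometry, titrate until the unwanted isoform reads blank, and verify recovery at several mixing ratios.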